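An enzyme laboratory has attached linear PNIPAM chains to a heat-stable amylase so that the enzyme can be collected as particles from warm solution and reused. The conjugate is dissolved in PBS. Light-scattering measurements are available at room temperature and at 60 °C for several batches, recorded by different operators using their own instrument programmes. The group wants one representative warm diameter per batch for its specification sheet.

Each diameter comes from fluctuations in scattered light, which reveal how quickly objects diffuse. Above the transition, those objects are globules assembled from many collapsed chains. No crosslinked network fixes how many chains belong to each.

Suppose a fixed volume V of collapsed material forms N equal spheres. Then V = Nπd³/6, so d = (6V/πN)^(1/3). Eight times as many globules means half the diameter. Faster heating gives smaller globules, possibly because it nucleates more of them, although that mechanism is unproven. Averaging the operators' results would therefore mix batch differences with heating differences.

Waiting cannot be relied on to fix this. In water, PNIPAM globules retain the size their heating gave them. In PBS, they can keep joining for hours, reducing N and increasing d. A reproducible diameter thus requires a fixed rate, concentration, medium and reading time, which leads to this procedure.

1. Establish the starting state with five readings, about ten seconds apart, at 25 °C and a common concentration.
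2. Jump directly to 60 °C at one measured rate, about 10 °C/min or above.
3. After about 30 seconds, take five readings promptly. Run a water control to help identify salt-driven growth.
4. Test recovery at 25 °C through three to five cycles. Precipitates formed in salt may need prolonged cold storage to redissolve.
5. Locate the transition in another run, stepping by single degrees from 30 to 36 °C, then to 38, 40 and 60 °C. Its effective rate is the step size divided by the combined ramp, hold and reading time.
6. If the endpoints differ, run continuous ramps upward from 0.1 °C/min, each starting at 25 °C. Try d = a − b·log₁₀(rate), checking the fit, since this empirical relation is not established for conjugates.

Specify the jump diameter with its rate, concentration, weighting, medium and time since heating. The reduction, 100 × (1 − hot diameter/cold diameter), will be negative if dissolved conjugates assemble into larger objects.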